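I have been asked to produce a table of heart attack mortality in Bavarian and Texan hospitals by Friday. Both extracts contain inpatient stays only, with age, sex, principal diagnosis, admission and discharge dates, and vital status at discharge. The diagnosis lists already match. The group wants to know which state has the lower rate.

Who gets into these files, though? Someone dying just after arrival is normally billed as an inpatient in Bavaria, but may be an outpatient in Texas. Simply dividing deaths by stays would penalize Bavaria's fuller recording.

I cannot restore patients I do not have. I will therefore drop every stay with identical admission and discharge dates in both states, survivors included, and divide the remaining deaths by the remaining stays. I will show both versions, standardized by age and sex, noting that exclusion understates mortality and hides early care.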